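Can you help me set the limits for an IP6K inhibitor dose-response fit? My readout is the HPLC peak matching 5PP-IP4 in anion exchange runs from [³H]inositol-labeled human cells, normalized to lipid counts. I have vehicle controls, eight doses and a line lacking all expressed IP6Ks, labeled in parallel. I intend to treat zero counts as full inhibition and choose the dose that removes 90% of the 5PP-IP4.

Use the knockout as your floor. This peak can be mostly IP6K-dependent yet retain an unidentified co-eluting remnant, so a zero floor could make 90% depletion look unreachable. First exclude the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which can climb when IP6Ks are lost and hide the decline. Then calculate fractional depletion as (vehicle − treated)/(vehicle − knockout), fit the curve and read off 0.9. This assumes the remnant is equal across conditions. Its size is not established across cell lines, so measure your knockout in every experiment.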